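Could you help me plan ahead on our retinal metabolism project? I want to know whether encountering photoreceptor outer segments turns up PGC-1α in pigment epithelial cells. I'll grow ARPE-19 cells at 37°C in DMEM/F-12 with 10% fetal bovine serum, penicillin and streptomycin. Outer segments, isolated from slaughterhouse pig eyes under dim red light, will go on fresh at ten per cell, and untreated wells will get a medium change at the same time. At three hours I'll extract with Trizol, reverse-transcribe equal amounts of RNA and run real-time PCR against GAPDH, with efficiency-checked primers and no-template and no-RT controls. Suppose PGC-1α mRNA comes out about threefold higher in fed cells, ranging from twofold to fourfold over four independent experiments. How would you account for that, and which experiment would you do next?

If this result misled you despite clean controls, I would look first at the outer segment preparation, which only the fed wells receive. Pig RNA from attached inner segments would escape both PCR controls. However, it would have to amplify with your primers and supply twice the cells' own PGC-1α message. Outer segments contain little RNA, so that is unlikely after washing, and a primer alignment against pig is an easy check.

Carried-over endotoxin or retinal factors could also stimulate the cells. But isolation and washing greatly dilute soluble material, and the remainder would have to produce a repeatable threefold induction against a background of 10% serum. The outer segments are the likelier stimulus.

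I would read this as real induction of PGC-1α mRNA, plausibly through binding or engulfment signals that prepare the cells to process a lipid-rich load. Next, repeat the three-hour feeding with an αvβ5 integrin-blocking antibody or isotype control, each with unfed wells, and measure bound and internalised segments alongside the mRNA. Include latex beads and the preparation's final wash as comparators. Loss of induction with blockade, with little response to beads or wash, would implicate outer segment recognition. MerTK knockdown could then help separate binding from engulfment.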